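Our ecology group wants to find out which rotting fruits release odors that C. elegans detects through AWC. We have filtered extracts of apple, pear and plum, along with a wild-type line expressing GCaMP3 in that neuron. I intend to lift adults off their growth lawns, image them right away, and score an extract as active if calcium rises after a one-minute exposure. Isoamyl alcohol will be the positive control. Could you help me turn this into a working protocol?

The most important addition is a period without food. In adults taken directly from a lawn, the AWC removal response can be effectively absent. As written, your screen could score every fruit as inactive and give a flat positive control too.

1. Establish the timing with isoamyl alcohol at 10⁻⁴. Transfer worms to food-free plates and test separate animals at 0, 15, 30, 60 and 120 minutes. There is no established minimum, so take the shortest interval that responds reliably. Experience varies from lab to lab, which makes the zero-minute group your own check on whether feeding matters.

2. Log when each worm leaves food and when stimulation starts. Minutes in the chip count. Stagger transfers so that the last extract is not tested on hungrier animals than the first.

3. Record without odor at the chosen interval. Prolonged starvation can increase spontaneous AWC transients, at least in larvae, and these could pass for hits.

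4. Image at least ten animals per condition. Define F₀ over a fixed baseline window, calculate ΔF/F₀ = (F − F₀)/F₀, and display each worm's peak after removal alongside the mean.

5. Judge those peaks against buffer-only switches analyzed in the same way. Even an unresponsive cell has a positive maximum because of noise.

6. Include starved wild types given isoamyl alcohol in every session. Their response shows that the indicator and delivery work. If fed controls are flat, going up to 10⁻³ is unlikely to rescue them.

7. Try each extract on both fed and starved animals. The evidence concerns one-minute pulses of isoamyl alcohol and benzaldehyde, and fruit mixtures might behave differently. Do the same if you add mutants, lengthen the pulse or change indicators.

Finally, report any negative as no detectable AWC response at the stated time off food. Smaller signals may escape GCaMP3, and the worm may still smell the fruit.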